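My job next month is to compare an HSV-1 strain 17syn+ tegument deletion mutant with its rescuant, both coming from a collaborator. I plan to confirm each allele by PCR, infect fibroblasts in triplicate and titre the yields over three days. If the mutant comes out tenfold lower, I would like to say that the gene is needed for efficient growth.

PCR only tells me about the target. A supplied pair can be correct there yet differ by about a dozen protein-altering mutations elsewhere, and my triplicates would just repeat any effects those have. So I need whole-genome reads from the two stocks I'll infect with, aligned to one reference, and a list of unshared variants. I'll credit the deletion once essentially all near-fixed variants outside it are shared, or independent, sequenced mutants show the same defect. Until then, I'll report the yields and say that background mutations have not been excluded.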